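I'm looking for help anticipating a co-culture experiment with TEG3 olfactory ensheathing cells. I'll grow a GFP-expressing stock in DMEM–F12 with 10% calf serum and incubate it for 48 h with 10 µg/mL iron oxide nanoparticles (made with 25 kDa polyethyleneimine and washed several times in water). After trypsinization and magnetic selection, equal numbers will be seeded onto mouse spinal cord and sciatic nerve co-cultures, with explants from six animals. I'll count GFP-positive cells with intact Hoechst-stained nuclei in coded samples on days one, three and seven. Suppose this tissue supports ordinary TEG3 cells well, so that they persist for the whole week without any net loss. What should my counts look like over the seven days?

Your counts should stay roughly level from day one through days three and seven, and may rise if the cells keep dividing, since TEG3 is an immortalized line. Day one may be somewhat below the number seeded because not every cell attaches, so use it as your baseline.

The label is the one thing that could make these cells fare worse than ordinary TEG3 cells, because 25 kDa polyethyleneimine can damage membranes. However, the free polymer is the most toxic form, and your washes remove most of it. The bound coating is only a fraction of an already modest 10 µg/mL particle dose, and serum further softens its effects. Any acute injury would also occur mainly during the 48 h loading, before you count out equal numbers for seeding. A progressive die-off from the label is therefore unlikely.

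Division will dilute the particles, but you are counting by GFP, which daughter cells retain. Expect some scatter among the six animals, with a persistent population of green cells with intact nuclei at day seven.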